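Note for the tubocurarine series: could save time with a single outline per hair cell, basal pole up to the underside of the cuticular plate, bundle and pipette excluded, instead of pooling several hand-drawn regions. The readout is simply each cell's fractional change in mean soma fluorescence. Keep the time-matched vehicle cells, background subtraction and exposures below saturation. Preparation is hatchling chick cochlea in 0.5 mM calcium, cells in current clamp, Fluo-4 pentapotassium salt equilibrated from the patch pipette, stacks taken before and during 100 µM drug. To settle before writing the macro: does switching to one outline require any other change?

An outline from the basal pole to the underside of the cuticular plate encloses the compartment that the readout names. Several pooled regions sample that same compartment, with more discretion about placement. Could the larger outline nevertheless admit a signal that changes with tubocurarine and escapes the vehicle comparison?

Neighbouring cells would be the obvious source with an AM ester, but the pentapotassium salt is membrane impermeant and enters through the pipette, so only the patched cell should be appreciably loaded. The pipette is a bright reservoir that would dilute the fractional change, and it is excluded. So is the bundle, where blocking transduction channels could produce a local calcium change quite different from that in the soma.

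What about the nucleus and other internal structures? Fluo-4 can be brighter in the nucleus, and a whole-soma mean gives bright areas more weight in the fractional change. A local response near the apex or the basal synapses will also be diluted. Those would be concerns for a claim about microdomains or absolute calcium concentration, but the stated quantity is mean soma fluorescence, which properly includes them. Each cell is normalised to its own baseline, so differences in size and loading largely cancel.

In current clamp, the drug may shift membrane potential and thereby alter calcium entry through voltage-gated channels. That affects the mechanism behind a response, but does so equally however the regions are drawn. The same is true of the 0.5 mM bath calcium. Continued loading is limited by prior equilibration, while bleaching and rundown are covered by the time-matched vehicle cells. Small movements between stacks should generally disturb a whole-soma mean less than they disturb small patches, and stacks reduce sensitivity to focal drift. Background subtraction and unsaturated exposures continue to protect the ratio.

None of these gives the single outline a weakness that matters for this readout. No other change is required, so write the macro with one outline per cell and keep the rest as planned.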